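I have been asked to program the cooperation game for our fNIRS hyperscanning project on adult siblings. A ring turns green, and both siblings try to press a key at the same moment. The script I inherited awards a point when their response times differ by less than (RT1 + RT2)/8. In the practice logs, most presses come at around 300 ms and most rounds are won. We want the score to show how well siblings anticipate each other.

Could they earn those points while ignoring each other? At 300 ms the margin is 75 ms, and speeded reactions are so alike that independent players could win most rounds. I need to make racing harder.

With RT in seconds from cue onset, I'll set A = (exp(RT) − 1)/2.5 below 1.6 s and A = RT otherwise. A win requires |RT1 − RT2| < (A1 + A2)/8, which smoothly shrinks that margin to 35 ms. The gap stays raw, since compressing it would cancel the penalty.

I'll tell the siblings to press together, to consider their speed beforehand, and that responding fast makes the task harder. They won't hear the formula or breakpoint. They get 5 s to plan and a 6 s timeout, with penalties for premature or missing presses.

Racing will still win sometimes, and results across labs are mixed, so I'll pilot racing pairs against coordinating pairs. If racers do equally well, I'll tighten the fast margins, keeping the curve nearly continuous. I'll also inspect raw gaps, because waiting earns wide margins.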